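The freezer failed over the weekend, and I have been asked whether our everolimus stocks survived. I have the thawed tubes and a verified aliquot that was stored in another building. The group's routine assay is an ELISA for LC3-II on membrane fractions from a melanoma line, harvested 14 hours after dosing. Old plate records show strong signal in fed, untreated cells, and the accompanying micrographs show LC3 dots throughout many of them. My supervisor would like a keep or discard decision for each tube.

A quick verdict of "no rise in absorbance, so the drug is dead" could send good stock to the waste bin. The ELISA measures a pool whose size is about the formation rate divided by the clearance rate constant. These cells seem to run plenty of autophagy already. If everolimus boosts disposal more than production, intact drug will lower my reading. That behavior is supported only by one renal line given high-dose temsirolimus, so I have to find out what happens here.

I will start with the verified aliquot, using our usual dose and 14-hour harvest in three independent runs, with identical medium and subconfluent seeding. Its treated-to-vehicle ratios will give me both the direction and the acceptable range. Only then will I look at the thawed tubes.

Every stock needs four conditions: vehicle, everolimus, 40 µM chloroquine, and the pair together. I will load equal protein and measure viability, since the pair can become lethal by about 18 hours. On matching methanol-fixed coverslips, I will count at least 200 cells per condition for the share with over 20 puncta. I will also blot LC3-II against actin to verify the ELISA, and phospho-S6 against total S6. The S6 call must come from samples without chloroquine, which can partly revive phosphorylation.

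Suppose the verified drug brings LC3 down. I then keep a tube if LC3-II and puncta drop into the reference range, chloroquine stops that drop, and phospho-S6 is gone. A flat or raised reading means quarantine and a repeat. If the verified drug brings LC3 up, I use that range instead. A failed reference, or no accumulation with chloroquine alone, voids the run.

Lower signal could also mean less formation, so I will check whether the pair gives more LC3-II than chloroquine alone. Partial degradation could hide at a saturating dose, and ruling that out will take a dilution series read by phospho-S6.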